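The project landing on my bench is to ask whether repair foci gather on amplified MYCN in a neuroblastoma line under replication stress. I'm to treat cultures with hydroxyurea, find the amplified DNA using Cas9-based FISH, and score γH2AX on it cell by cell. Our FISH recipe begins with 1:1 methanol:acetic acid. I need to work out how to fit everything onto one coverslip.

If I simply follow the recipe and stain afterward, I risk calling the amplified DNA undamaged. In U2OS cells, that fixative takes away most γH2AX foci, probably by extracting histones. I should expect trouble in my line too, and look for it.

A stain already completed on methanol-fixed U2OS cells comes through the acid, even with no crosslinking. So my order will be 5 minutes of methanol at −20°C, PBS washes, BSA block, overnight primary and an hour of secondary. The acid mixture comes next, for 20 minutes at −20°C, followed by washes and FISH. I'll allow for poorer contrast by choosing my threshold on coverslips that have had all of this.

Published results differ by lab, so I need my own comparison. I'll take untreated and lightly etoposide-treated cells through methanol alone, early acid and late acid, noting counts and contrast, then recount after FISH. Provided late acid keeps the foci, that is how I'll prepare the hydroxyurea series and its controls.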